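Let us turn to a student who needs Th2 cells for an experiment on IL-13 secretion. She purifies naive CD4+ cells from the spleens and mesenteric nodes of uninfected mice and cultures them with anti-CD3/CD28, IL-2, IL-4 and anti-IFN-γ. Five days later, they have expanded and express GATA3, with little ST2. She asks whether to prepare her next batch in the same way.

You may remember that those activating antibodies can work against us. That happens when a helminth has already primed the Th2 cells and we want a tissue-like state. Then IL-2 and IL-33 suffice, and anti-CD3/CD28 drives down ST2+ frequency and number alike. But look at her starting material. Her cells were naive, from mice that had never been infected. They must be primed in the dish, and those two cytokines alone would accomplish very little. Low ST2 is unsurprising after one round of polarization. She should keep her protocol and measure her IL-13.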